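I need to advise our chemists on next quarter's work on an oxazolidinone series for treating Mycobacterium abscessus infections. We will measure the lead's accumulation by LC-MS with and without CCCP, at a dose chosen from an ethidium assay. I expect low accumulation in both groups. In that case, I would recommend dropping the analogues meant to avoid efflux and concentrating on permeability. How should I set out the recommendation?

Those readings would not justify dropping the analogues. Linezolid accumulation in this organism can be unresponsive to a CCCP dose that raises ethidium, yet rise when MAB_2303, a member of a proton-driven family, is depleted. Check your lead before staking a quarter on CCCP.

Repeat the dye and lead comparisons from a single culture, matching the LC-MS medium, density and duration. If the dye response disappears, try fewer cells or other CCCP doses.

Then take transporters whose knockdown sensitizes cells and deplete them for 18–24 hours by inducible CRISPR interference. Run uninduced, non-targeting and same-family non-hit controls. For each biological replicate, divide the lead's pellet signal by initial medium signal times optical density, normalizing both signals to an internal standard. Look for a rise on depletion, and measure whether a guide-resistant operon reverses it while a similarly expressed, predicted inactive version fails to. This would give your chemists a protein to test analogues against, although it could act by restricting entry.

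Tell them that a flat result means "no detectable CCCP effect", and recommend continuing both lines of chemistry until the genetic measurements arrive.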